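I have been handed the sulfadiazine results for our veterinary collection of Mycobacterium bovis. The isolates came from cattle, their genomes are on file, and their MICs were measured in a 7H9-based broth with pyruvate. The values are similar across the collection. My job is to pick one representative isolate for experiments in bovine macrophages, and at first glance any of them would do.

Uniform MICs can come from a medium that hides differences between strains. This broth has no vitamin B12, so the isolates should all be making methionine through MetE, whether or not their B12-dependent MetH works. In MetH-defective M. tuberculosis, such as CDC1551, B12 represses MetE and sulfonamide susceptibility rises steeply, probably because methylfolate cannot be recycled. Macrophages appear to furnish B12, so I could unknowingly choose an exceptionally sensitive isolate.

I cannot assume this carries over to our M. bovis, so I will test it. I will look for metH truncations, then run candidates beside a MetH-intact reference in unsupplemented broth, with 1 µM cyanocobalamin, and with that plus 1 mM methionine. I need dark incubation, a B12 titration and drug-free growth in each condition.

Next I will divide each MIC without B12 by its counterpart with B12. A large quotient flags a sensitized isolate, and persistence with methionine suggests more than starvation. If both genotypes turn up, I will take one of each into macrophages and compare colony counts.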